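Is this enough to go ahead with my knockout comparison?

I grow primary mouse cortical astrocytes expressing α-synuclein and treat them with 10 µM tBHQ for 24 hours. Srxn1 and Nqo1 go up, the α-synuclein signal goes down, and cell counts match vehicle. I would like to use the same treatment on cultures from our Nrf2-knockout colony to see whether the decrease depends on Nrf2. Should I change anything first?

Best answer: Go ahead with the treatment you have.

The choice of tBHQ becomes a concern in cortical neurons. Their antioxidant defences are weak, and around 10 µM it starts inducing the stress gene Jun and killing them. Even with their Nrf2 gene de-repressed, it can switch on targets without lowering α-synuclein, perhaps because the stress offsets the gain. That is when you would compare activators for stress at equal Nrf2 activation.

Your cells are astrocytes, which already express Nrf2, are much better defended, and do lower α-synuclein at this dose. You have no need for a de-repression step or a different compound.

Plate wild-type and knockout cells in parallel, and give each either vehicle or 10 µM tBHQ for 24 hours. Measure α-synuclein, target transcripts and cell counts as before, using independent culture preparations as replicates. Express each treated value relative to its own genotype's vehicle, and test whether the treatment effect differs between genotypes. If the knockout cells stay viable but lose both target induction and the α-synuclein decrease, that supports Nrf2 dependence.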